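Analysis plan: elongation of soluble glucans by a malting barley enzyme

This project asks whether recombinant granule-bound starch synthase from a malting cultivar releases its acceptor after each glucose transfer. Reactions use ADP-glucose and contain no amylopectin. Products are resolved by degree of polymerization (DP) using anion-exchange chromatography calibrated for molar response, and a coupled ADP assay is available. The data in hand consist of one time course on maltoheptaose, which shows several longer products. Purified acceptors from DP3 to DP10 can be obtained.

Rationale. The maltoheptaose run will not decide the question. The barley enzyme tends to look distributive on short chains, accumulate DP7 and become about three times as active at DP8, where processivity seems to begin. At low conversion x, a distributive enzyme re-extends roughly rx/2 of its products, with r being their rate relative to the acceptor. DP7 can thus give triple the Poisson expectation without retention.

Rate survey. We will assay DP3 through DP10 at 10 mM acceptor and 1 mM ADP-glucose to locate any jump. Relative rates for modeling, k(n), will be measured at subsaturating acceptor.

Primary comparison. An acceptor at or above the jump, provisionally DP9, will run in parallel with maltotriose. The former tests for processivity, and the latter shows where behavior changes. Soluble starch synthase I will be the distributive control.

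Sampling. Reactions will contain 5 mM acceptor and 7.5 mM ADP-glucose, with aliquots taken from a few percent conversion until donor depletion. At 1 mg/mL enzyme, we will allow roughly an hour for the long acceptor and six for maltotriose.

Exclusions. Samples after depletion will be omitted because ADP-driven reversal redistributes lengths. Growing peaks below the starting length will flag this.

Null model. We will integrate dc(n)/dt = k(n−1)c(n−1) − k(n)c(n) for molar concentrations and compare both series with it at equal glucose incorporation. Rates beyond DP10 will first equal k(10) and then be varied.

Decision rule. We will look for an early tail exceeding the model while the acceptor still outnumbers its first product. Because fast distributive extension also creates tails, support for processivity will require a positive intercept when the long acceptor's multiple-addition fraction of products is extrapolated to zero conversion.

Reporting. Conclusions will be given by length and restricted to amylopectin-free conditions. Any processivity is expected to be modest, and product profiles cannot directly demonstrate retention.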